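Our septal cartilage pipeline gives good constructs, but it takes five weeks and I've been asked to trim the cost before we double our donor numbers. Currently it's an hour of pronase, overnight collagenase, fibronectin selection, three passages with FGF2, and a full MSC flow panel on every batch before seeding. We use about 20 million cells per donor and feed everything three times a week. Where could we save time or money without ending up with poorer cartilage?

Drop the full MSC panel on every batch first. Expanded chondrocytes express those markers whether or not they make good cartilage, so unless it's a required release test, run it only when the process changes. Keep viability, doubling time and mycoplasma checks, plus GAG per DNA and histology on a spare construct.

Next, I'd try removing fibronectin selection. It can retain about half of a septal digest, mostly ordinary chondrocytes, and unselected cells generally make comparable cartilage. Keeping the whole digest would then save about one doubling. Capture and benefit vary between labs, so count what you discard and confirm quality in the split digests below. Starting with a million cells, you need only four to five doublings to reach 20 million. Seeding at 3,000 to 5,000 cells per cm² should get you there in two passages, potentially saving about a week. If your claims depend on progenitors, though, you need cloning and evidence of sustained proliferation, as adhesion alone doesn't identify them.

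Twice-weekly feeding cuts medium changes by a third and usually suffices for sparse cultures, but dense constructs may need all three. Keep FGF2, which speeds expansion and preserves chondrogenic capacity, and buy it in bulk to freeze as single-use aliquots. Pronase can often go if you mince finely, although the saving is small. I'd leave construct seeding density, maturation time and any TGF-beta alone, as cuts there are likeliest to cost quality.

Before scaling up, split three digests between the current and leaner protocols, and compare yield, GAG, collagens I and II and stiffness against limits agreed beforehand. If quality slips, restore the third feed first.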